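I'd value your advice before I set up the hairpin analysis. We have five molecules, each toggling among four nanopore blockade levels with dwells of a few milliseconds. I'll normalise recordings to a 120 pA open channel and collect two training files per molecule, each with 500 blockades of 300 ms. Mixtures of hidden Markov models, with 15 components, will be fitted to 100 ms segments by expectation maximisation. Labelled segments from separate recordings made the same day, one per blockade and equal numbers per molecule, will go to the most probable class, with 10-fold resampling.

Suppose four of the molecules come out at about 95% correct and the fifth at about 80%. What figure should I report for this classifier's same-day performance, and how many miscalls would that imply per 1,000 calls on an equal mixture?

With equal numbers per molecule, overall accuracy is the simple mean of the five class accuracies: (4 × 95 + 80)/5 = 92%.

One possible concern is that 100 ms captures too little toggling. With dwells of a few milliseconds, however, each segment contains roughly 20 to 50 transitions, enough to sample four levels several times each. Longer windows might improve discrimination, but any limitation from the window is already included in the measured accuracy. It would bias the figure only if real calls used a different length.

Another is optimism from overlap between training and test data. Here the test segments come from separate recordings, with only one per blockade, so the models cannot gain by recognising events already seen. Drift between days falls outside a same-day claim.

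The figure to report is therefore about 92% for single 100 ms segments recorded on the same day, together with the per-molecule values and resampling spread. This implies about 80 miscalls per 1,000 calls on an equal mixture, taking that to mean 200 blockades from each molecule. Each of the four better-classified molecules contributes about 10 errors, and the fifth contributes about 40, half the total.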